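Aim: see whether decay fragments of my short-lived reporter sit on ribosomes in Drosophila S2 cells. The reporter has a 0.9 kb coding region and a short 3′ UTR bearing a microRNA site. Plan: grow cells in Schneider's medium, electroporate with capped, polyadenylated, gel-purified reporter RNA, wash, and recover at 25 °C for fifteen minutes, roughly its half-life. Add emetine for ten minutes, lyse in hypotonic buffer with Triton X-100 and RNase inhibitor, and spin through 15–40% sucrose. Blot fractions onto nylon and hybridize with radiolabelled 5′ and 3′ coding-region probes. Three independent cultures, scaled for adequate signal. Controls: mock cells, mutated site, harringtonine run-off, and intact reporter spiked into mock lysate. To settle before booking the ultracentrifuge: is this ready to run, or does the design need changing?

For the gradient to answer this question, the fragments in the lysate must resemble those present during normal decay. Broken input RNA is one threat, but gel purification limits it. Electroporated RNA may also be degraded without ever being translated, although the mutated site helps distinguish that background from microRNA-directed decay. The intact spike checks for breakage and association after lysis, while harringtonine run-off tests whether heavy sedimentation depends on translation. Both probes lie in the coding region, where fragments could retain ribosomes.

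The remaining question is whether fragments will be visible beside the intact reporter. Intermediates are short-lived, so they tend to be swamped when full-length RNA is continually replaced. If this reporter were expressed from a plasmid or an integrated gene, that would be a real risk, and it would make sense to stop transcription for about one half-life before freezing the ribosomes. A UTR several kilobases long would also cause trouble, because shortened molecules would run close to intact ones.

Neither condition holds here. The 3′ UTR is short, and the cells receive purified RNA once, with no template from which to make more. The recovery period already lets that single cohort decay for about one half-life, after which emetine prevents its ribosomes from running off during harvest.

The design is ready to run as written, with fifteen minutes of recovery, ten minutes of emetine and the four planned controls.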